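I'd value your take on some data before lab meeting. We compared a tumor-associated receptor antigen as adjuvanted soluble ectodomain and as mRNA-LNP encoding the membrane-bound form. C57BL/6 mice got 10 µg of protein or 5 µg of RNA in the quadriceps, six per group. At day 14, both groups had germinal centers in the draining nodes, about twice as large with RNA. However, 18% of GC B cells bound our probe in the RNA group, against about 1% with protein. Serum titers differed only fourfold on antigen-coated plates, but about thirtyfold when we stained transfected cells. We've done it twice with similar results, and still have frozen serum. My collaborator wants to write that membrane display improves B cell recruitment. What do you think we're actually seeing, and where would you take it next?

My best bet is that the two vaccines elicit different specificities: RNA focuses the response on the native receptor, while much of the protein response targets surfaces absent from cells. These could be unfolded or degraded ectodomain, its tag or its exposed truncation site. Coating partly denatures protein, so the ELISA counts antibodies that cell staining misses, which would explain fourfold versus thirtyfold. The probe-negative GC cells may recognize those nonnative forms or contaminants, or simply bind too weakly to stain.

Your collaborator could be right, since membrane display adds avidity. But you also changed the adjuvant, antigen dose and persistence, and LNPs themselves strongly promote Tfh responses. Day 14 also reflects expansion and selection as well as recruitment. For now I'd write, "After intramuscular immunization, mRNA-LNP encoding the membrane-bound receptor elicited more probe-binding GC B cells and higher titers against cell-surface receptor than adjuvanted ectodomain."

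Use the frozen serum first. Adsorb it on transfected or parental cells until the transfectant-adsorbed sample no longer stains cells, then repeat the ELISA. If I'm right, protein sera will retain much of their signal while RNA sera lose most of theirs. Also compare directly coated, tag-captured and deliberately denatured antigen, with an unrelated protein bearing the same tag as a control.

Next, check the immunogen and probe by size exclusion and with a conformation-sensitive antibody, including the immunogen after formulation if feasible. If the protein is misfolded or aggregated, remake it before comparing platforms again. Use the probe in two colors with a decoy, since 1% may be near background.

The most informative mouse experiment compares secreted and membrane-anchored ectodomain in the same LNP at 5 µg, with expression checked. Add protein mixed with empty LNP to assess the adjuvant contribution, and ectodomain on nanoparticles if you want to test valency. Count probe-binding GC cells per node around days 6 and 14. An early advantage for anchored over secreted antigen would give the recruitment claim real support.

If the protein is well folded, consider also giving one group the same adjuvanted dose intraperitoneally, reading the spleen and serum staining of cells. Intramuscular delivery can make a usable soluble HIV Env trimer look inactive, possibly through loss of structure after injection. That may not apply to your ectodomain, but this group would check whether the route is holding it back.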